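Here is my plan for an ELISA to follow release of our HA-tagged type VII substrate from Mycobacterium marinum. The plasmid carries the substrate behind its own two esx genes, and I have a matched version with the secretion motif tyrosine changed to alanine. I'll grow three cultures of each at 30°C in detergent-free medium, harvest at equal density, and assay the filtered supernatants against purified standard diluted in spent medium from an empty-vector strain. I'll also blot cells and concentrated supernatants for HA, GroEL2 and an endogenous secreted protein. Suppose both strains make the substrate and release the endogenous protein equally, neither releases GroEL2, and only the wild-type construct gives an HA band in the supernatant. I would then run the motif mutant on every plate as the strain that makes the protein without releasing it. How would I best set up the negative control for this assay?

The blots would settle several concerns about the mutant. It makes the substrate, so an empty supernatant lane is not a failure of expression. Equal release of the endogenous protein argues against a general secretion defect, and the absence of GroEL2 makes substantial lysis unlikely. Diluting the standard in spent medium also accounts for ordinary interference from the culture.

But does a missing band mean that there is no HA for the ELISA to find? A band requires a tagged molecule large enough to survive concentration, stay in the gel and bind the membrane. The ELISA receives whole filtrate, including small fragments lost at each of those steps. For that difference to matter, though, the mutant would have to shed plenty of tagged fragments while releasing neither detectable substrate nor GroEL2, and nothing you describe suggests that. The blot also uses concentrated supernatant, so any intact protein too scarce to appear there should be small beside a clear wild-type signal. Your zero standard is already empty-vector spent medium, which means that a trace of HA in any form the ELISA recognizes would simply show as a reading above the blank.

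The mutant protein might still reach the cell surface and stay attached. With no detergent in the medium, it would be removed with the cells and correctly counted as unreleased. Your blots test the same fraction that goes into the ELISA, so they support exactly the role you want this strain to play.

Given those results, I would use the motif mutant as planned. Run filtered supernatants from its three cultures on every plate, harvested at the same density and diluted like the wild type, and read both against the spent-medium curve. The zero standard is your blank, and the mutant is your negative control for release.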